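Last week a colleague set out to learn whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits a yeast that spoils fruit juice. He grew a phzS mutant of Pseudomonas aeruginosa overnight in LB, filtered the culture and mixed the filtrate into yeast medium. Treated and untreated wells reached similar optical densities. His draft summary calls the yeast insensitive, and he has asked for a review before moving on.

The conclusion is premature because nothing shows that the yeast met 5MPCA. Although PhzS consumes this intermediate, disabling it can leave overnight supernatant with no substantial amount. The evidence is narrow and laboratories disagree, so he should analyze any saved filtrate. Unless it proves rich in 5MPCA, I recommend repeating the work as follows.

1. Change the producer, which matters most. Use E. coli K-12 with a low- to medium-copy plasmid constitutively expressing phzA-G, phzM and phzS carrying a frameshift at nucleotide 998. Keep that nearly complete allele, since a construct without phzS has not been tested. Sequence the plasmid and move it into a fresh host.

2. Make three matching controls, carrying the empty vector, phzA-G alone and the intact pyocyanin pathway.

3. Grow each overnight in shaken LB at 30 °C. Maintain selection for good yield once the yeast is known to tolerate the antibiotic, and equalize carryover.

4. Pellet the cells for five minutes at 7,000 × g, then put the liquid through a 0.22 µm filter.

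5. Combine a sample with an equal volume of methanol for positive-mode LC-MS. Allow 10 ppm around m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. Only the producer should show 5MPCA. Color and absorbance at 500 nm cannot establish this.

6. Bring all filtrates to 5 mM dithiothreitol at the last moment. This increases antibacterial activity, but the benefit against fungi is unknown, so titrate it, test it alone and include unreduced filtrate.

7. Challenge the yeast with twofold dilutions from full strength, using good aeration because activity depends on oxygen. Compare each with equally diluted control filtrates. Bacteria need roughly half-strength filtrate or more, while the dose for yeast remains to be established.

His revised summary should attribute any inhibition to 5MPCA and its spontaneous red derivatives together.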